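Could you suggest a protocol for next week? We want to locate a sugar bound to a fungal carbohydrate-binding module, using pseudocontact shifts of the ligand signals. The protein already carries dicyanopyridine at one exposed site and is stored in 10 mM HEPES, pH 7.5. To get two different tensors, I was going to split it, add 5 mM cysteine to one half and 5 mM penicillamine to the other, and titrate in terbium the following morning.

Raise each aminothiol to 0.5 M and put 300 mM NaCl in both tubes. Your proposed mixtures would probably leave the nitriles untouched, because this condensation is far slower than related cyanopyridine ligations. Salt alone will not rescue them, as the reaction tends to stall after one addition below 100 mM aminothiol.

Make each reaction 50 µM in protein, with 50 mM Tris-HCl and 10 mM TCEP alongside the salt and aminothiol. Adjust to pH 7.5 and give it half an hour at 25 °C.

Relative to your present conjugate, the finished cysteine product gains 208 Da and the penicillamine product gains 264 Da. Half that gain means one nitrile remains, in which case recheck the two concentrations before waiting longer. Do not skip this measurement, since the strength of the salt effect is poorly established across proteins.

Once both are complete, return them to HEPES. Add 6850 or 5400 M⁻¹ cm⁻¹, respectively, to the extinction coefficient at 280 nm, and titrate to roughly 0.6 terbium ions per tag.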